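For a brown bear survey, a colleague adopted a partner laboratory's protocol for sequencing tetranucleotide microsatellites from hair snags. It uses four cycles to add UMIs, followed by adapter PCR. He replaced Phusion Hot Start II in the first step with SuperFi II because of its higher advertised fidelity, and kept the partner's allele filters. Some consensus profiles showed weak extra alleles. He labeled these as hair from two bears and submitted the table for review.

The mixture calls should wait, especially where the extra allele is one repeat shorter than a strong one. Fidelity describes substitutions, whereas such products can come from strand slippage. Although both enzymes proofread and carry a DNA-binding domain, his swap could roughly double stutter and push it past the inherited filters.

It is no protection that only four cycles changed. That step can shape even raw stutter more than the adapter PCR does, and an early slip can become its family's consensus.

He should barcode tissue DNA from individually genotyped bears with each enzyme, using one adapter enzyme throughout. After checking the share of reads assigned to the loci, he should calculate each locus's n−1, n+1 and other errors as separate fractions of assigned reads. He should then repeat this on consensus families of three or more reads. Wrong families containing no true sequence point to the barcoding step.

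The size of the gap is uncertain for bear loci and may vary by lot. He should build filters from his own controls, then reassess the hairs.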